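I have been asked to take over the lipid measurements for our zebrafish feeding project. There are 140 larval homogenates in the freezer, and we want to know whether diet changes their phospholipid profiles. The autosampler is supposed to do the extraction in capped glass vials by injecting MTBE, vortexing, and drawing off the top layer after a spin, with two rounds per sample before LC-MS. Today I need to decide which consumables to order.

Each chromatogram will come from solvent that has been shaken against a cap full of needle holes. In our usual PTFE/silicone septa, those punctures would fracture the facing and let MTBE wash the silicone. I would get intense polysiloxane peaks, which can suppress lipid ions and take up fragmentation scans.

So I will order plain PTFE discs with no elastomer behind them, expecting around a hundredfold less polysiloxane signal. I also need a conical, side-port needle (point style 5), because a blunt one can punch out fragments that clog the syringe.

The discs will not reseal, but I can work with that. I will add labeled internal standards first, hold waiting vials near 4°C, and process them promptly. Weighing pierced vials before and after the longest wait will tell me how much evaporates.

The benefit may vary with supplier and puncture count. Before thawing any larvae, I will send blanks with each closure through every piercing and vortex step, then compare the series of peaks spaced 74.019 Da apart.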